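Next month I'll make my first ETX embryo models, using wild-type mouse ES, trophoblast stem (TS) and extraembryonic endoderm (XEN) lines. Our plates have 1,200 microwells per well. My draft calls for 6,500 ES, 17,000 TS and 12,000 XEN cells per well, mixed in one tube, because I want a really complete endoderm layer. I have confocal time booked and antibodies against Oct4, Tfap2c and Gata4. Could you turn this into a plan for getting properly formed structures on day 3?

Your 12,000 XEN cells work out to ten per microwell. At about that level, XEN can envelop the ES cluster and deny TS any contact with it. How often this happens is unsettled and results differ between labs, so start lower and test your draft dose alongside.

1. **Seed the main culture.** Use 6,000 XEN, 6,500 ES and 17,000 TS cells per well, or about five, five to six and fourteen per microwell. This usually provides enough XEN to cover both tissues.

2. **Add the comparison.** Give matching wells 12,000 XEN with identical ES and TS inputs. Prepare enough to fix both doses on days 1 and 3, and run three repeats.

3. **Stain all three lineages.** Oct4 identifies ES, Tfap2c identifies TS and Gata4 identifies XEN. Follow the ES–TS boundary through each stack, since an intact Gata4 shell may contain ES alone.

4. **Score about 100 structures per dose at each time.** Tally TS exclusion, complete coats and correct form separately. Correct form on day 3 means a single ES compartment against a single TS compartment, with a XEN monolayer around both.

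5. **Allow time for spreading.** If day 1 XEN sits only on ES but TS still touches ES, let the remaining wells grow. XEN normally extends over TS later.

6. **Expect a modest yield.** Around one in seven is usual, mainly because ES or TS forms multiple compartments. Where those touch directly beneath a normal coat, leave XEN unchanged. Overexpressing E-cadherin in ES and P-cadherin in TS, with wild-type XEN, can nearly triple the yield.

The comparison will tell you whether dose matters in your lines, without revealing the mechanism. Redo it if ES number or cell size changes. If 12,000 consistently excludes more TS, use 6,000, trying amounts in between if day 3 coats stay open. Otherwise, adopt 12,000 only if it gives more correct structures across the repeats.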